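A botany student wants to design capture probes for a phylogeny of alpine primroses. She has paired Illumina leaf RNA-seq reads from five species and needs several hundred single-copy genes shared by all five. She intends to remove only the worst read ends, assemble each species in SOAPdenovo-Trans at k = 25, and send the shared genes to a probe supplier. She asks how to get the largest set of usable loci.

Question 1. Which choice most threatens her number of loci?

Answer. The main threat is pairing minimal trimming with SOAPdenovo-Trans at k = 25. Although it preserves coverage, it can leave only about half as many conserved genes as stricter cleaning would. A gene missed in any one species drops out of her shared set.

Question 2. How should she prepare the reads for that program?

Answer. She should use Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, in that order. Sacrificing close to one read in four is acceptable. Support for this exact threshold is limited, so she should assemble one species under both trimming regimes and compare BUSCO recovery, complete open reading frames and reads mapping back.

Question 3. Would another assembler change the advice?

Answer. Yes. Trinity and Trans-ABySS are safer defaults and usually gain a little completeness from light trimming. However, SOAPdenovo-Trans can rival or outdo Trinity on strictly filtered reads at k = 21 or with multiple k-mers. She should compare these on her own data before ordering probes.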